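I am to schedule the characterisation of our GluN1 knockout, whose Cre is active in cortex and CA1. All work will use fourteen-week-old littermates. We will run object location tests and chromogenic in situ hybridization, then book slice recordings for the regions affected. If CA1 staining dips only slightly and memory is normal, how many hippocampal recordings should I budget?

Age drift would be the usual scheduling worry, but every mouse is used at fourteen weeks.

I am more troubled by letting undemanding tests decide what gets examined, since a weakened system can pass them. Harsh chemical stress hides the delay in stress granule assembly after androgen receptor knockdown, probably by overriding the receptor's help. Here, surviving neurons probably keep both colour and memory up, and I would budget nothing for a damaged region.

That faint dip could conceal loss of NMDA currents in half the cells, a poorly established figure but a cautious one for planning. Using 3.84p(1−p)/d², with p = 0.5 and a margin of 0.15, I need about 43 independent cells. I'll book more to allow for clustering within several mice, plus floxed controls, and score each cell for slow events that survive NBQX and disappear in D-AP5.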